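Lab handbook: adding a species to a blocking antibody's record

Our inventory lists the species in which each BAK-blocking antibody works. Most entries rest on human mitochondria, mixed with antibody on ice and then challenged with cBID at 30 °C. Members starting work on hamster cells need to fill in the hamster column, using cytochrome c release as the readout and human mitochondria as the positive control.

A quick "no" could mislabel an antibody that binds hamster BAK too slowly on ice, even when the human control works.

1. Pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C, and separately on ice, because slow binding may need warmth.
2. Only then add cBID, because activation can outrun binding and release is irreversible.
3. Include warmed controls lacking cBID, with and without antibody, because heat can activate BAK.
4. Record reactivity with its temperature. Warming won't rescue every antibody, but an ice-only negative is inconclusive.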